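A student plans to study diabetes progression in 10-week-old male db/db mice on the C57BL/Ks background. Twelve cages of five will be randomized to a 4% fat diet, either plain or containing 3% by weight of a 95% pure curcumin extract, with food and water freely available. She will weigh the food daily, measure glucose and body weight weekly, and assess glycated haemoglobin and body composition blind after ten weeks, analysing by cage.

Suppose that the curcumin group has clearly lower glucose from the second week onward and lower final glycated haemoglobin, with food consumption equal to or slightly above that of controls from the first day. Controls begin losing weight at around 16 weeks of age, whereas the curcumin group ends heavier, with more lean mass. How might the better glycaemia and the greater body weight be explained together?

Curcumin has most likely slowed the progression to insulin-deficient diabetes, so the treated mice are heavier because they escape the wasting seen in controls.

On the C57BL/Ks background, db/db mice initially compensate for insulin resistance by secreting more insulin, but their beta cells then fail. Severe hyperglycaemia drains calories into the urine, while inadequate insulin action promotes breakdown of muscle and fat. This fits the controls' decline from about 16 weeks. Better insulin action or preserved secretion would lower glucose and glycated haemoglobin, reduce urinary losses and spare lean tissue.

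A diet containing 3% curcumin could conceivably be unpalatable and lower glucose simply by making mice eat less. That would require a fall in consumption, yet the treated cages ate at least as much as controls from the first day and finished with more lean mass. Food aversion therefore does not explain the result.

Both findings reflect milder diabetes. Plasma insulin, insulin tolerance tests and islet histology would help distinguish improved insulin sensitivity from beta-cell preservation.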